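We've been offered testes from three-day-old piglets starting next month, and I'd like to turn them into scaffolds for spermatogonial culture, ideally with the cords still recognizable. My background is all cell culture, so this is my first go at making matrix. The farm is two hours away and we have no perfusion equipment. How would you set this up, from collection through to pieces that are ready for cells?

Immersion works for thin testis slices, so you won't need perfusion. Neonatal cords are mostly cells and can collapse even when emptied gently, so use the first delivery as a pilot.

- Transport the testes whole in sterile HBSS with antibiotics at 4°C, and process them that day.
- Remove the epididymis and tunica, embed in 2 to 3% low-melting agarose, and cut 1 mm slices. Keep the agarose rim for handling, and fix one slice as a reference.
- Before any detergent, crosslink half the slices to brace the matrix while cells still support it. Use freshly made 5 mM EDC (a carbodiimide) in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, then rinse well. This mouse pancreas recipe may need adjusting for testis and SDS.
- Rock all slices gently in cell strainers in 0.01% SDS for 4, 8 or 24 hours, then 1% Triton X-100 for an hour. Try 0.1% SDS if cells persist.
- Rinse, then use DNase I at 50 U/mL with magnesium and calcium for two hours at 37°C.
- Wash for two days, disinfect in 0.1% peracetic acid for an hour, rinse thoroughly with sterile PBS, and soak overnight in medium.

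Pick the mildest condition giving no nuclei or cytoplasm, DNA below roughly 50 ng/mg dry weight and open, laminin-positive cord outlines. Keep EDC only if it helps. If the cords collapse either way, try older testes.

Test for residual toxicity with spare cells, then seed 3 mm punches on agarose stands at the air-liquid interface. Include Sertoli cells, since spermatogonia need their support.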